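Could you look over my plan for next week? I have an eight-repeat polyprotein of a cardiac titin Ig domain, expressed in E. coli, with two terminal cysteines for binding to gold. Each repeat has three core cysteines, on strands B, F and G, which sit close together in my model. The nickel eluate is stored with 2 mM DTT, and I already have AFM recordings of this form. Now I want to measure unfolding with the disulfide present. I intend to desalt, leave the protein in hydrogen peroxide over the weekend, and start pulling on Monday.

Add copper to that incubation. With peroxide alone, expect most repeats to still be reduced on Monday. The fold probably keeps the oxidant away from the core, however close together the cysteines are.

1. Desalt into buffer without DTT or EDTA, since EDTA would bind the catalyst. Save some untreated protein.
2. Add CuCl₂ to 1 mM and hydrogen peroxide to 0.3%. Incubate overnight, with one aliquot at 4 °C and another at room temperature, because some domains may need the warmth.
3. Add TCEP to 20 mM for 30–60 minutes on ice. This frees your terminal cysteines to bind gold, while well-buried disulfides survive.
4. Run size exclusion into 10 mM HEPES at pH 7.2, 150 mM NaCl and 1 mM EDTA. Look for aggregates and measure intact mass, as copper with peroxide can damage side chains.
5. Predict the step for each possible pairing. Subtract about 0.4 nm of contour length per enclosed residue, then convert to extension at your force. At 100–170 pN, expect roughly 26 nm for reduced domains, 6 nm for B–G and 10 nm for B–F.
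6. Pull both aliquots and the untreated protein. The oxidized fraction is the number of shortened unfolding steps divided by all unfolding steps. Exclude delayed steps of about 4 or 17 nm, which arise when your third cysteine rearranges the bond in an already unfolded domain.
7. Pull hard and long enough to open reduced repeats too. They can be the stronger ones, and missing them inflates the apparent yield.

Use the temperature that gives good conversion with intact protein. These conditions rest on only a few titin constructs, so let your own aliquots decide. The pairing you obtain may also differ from the one formed in heart muscle.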